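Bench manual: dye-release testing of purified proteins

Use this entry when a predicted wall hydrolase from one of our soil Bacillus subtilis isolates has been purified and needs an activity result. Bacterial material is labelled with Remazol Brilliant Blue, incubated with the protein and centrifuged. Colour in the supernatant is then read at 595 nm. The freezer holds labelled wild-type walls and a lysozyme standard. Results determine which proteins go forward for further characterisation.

Label autoclaved cells of a less cross-linked mutant of the source isolate before rejecting any protein. With normal walls, sparsely cut material can remain connected and carry its dye into the pellet, even when lysozyme works well.

1. Choose a derivative of that isolate, because foreign walls may be poor substrates. Try class A penicillin-binding protein mutants, and confirm weakening by a shift from oligomeric to monomeric muropeptides.
2. Wash and autoclave exponential-phase mutant and parental cells alike, so that preparation cannot explain a difference.
3. Remove wall polymers from half of each lot with trichloroacetic acid. Retain the untreated halves, as enzymes can depend on these polymers or be obstructed by them.
4. Label all four lots and wash until the washes are colourless, to minimise background.
5. Incubate with protein or buffer. Calculate (sample − blank)/(complete digest − blank) for each lot, because dye uptake can vary.
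6. Confirm positives on unlabelled native and stripped walls to exclude labelling artefacts.

This advice extends limited zymogram evidence. Judge its value from your mutant and parent readings, and treat negatives as inconclusive.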